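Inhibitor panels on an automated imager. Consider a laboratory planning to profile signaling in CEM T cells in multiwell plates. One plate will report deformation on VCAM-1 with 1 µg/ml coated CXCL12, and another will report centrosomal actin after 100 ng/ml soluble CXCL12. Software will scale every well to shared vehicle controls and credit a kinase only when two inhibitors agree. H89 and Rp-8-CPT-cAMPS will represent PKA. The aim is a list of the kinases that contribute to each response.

Add wells with three- to fourfold less CXCL12 before fixing the plate map. In CEM cells, Rp-8-CPT-cAMPS fails to block either response at the planned doses, although H89 inhibits both. Under weaker stimulation, it partly counters both. A single-dose agreement rule would therefore reject PKA, however many replicate wells were imaged. Extra cAMP may outcompete the antagonist, or the drug may shift the baseline so that only a strong stimulus overcomes it. The cause is unsettled, but the procedure is the same.

1. Use coatings of 0, 0.3 and 1 µg/ml CXCL12 for deformation. Use 0, 25 and 100 ng/ml soluble CXCL12 for actin.

2. At every level, include vehicle and Rp-8-CPT-cAMPS, keeping the pretreatment at 200 µM for 30 minutes. Give H89 at 10 µM for 30 minutes, with its own unstimulated wells. Fix five minutes after stimulation so that scanning order cannot affect timing.

3. Replace the shared normalization with this calculation: response = stimulated value − unstimulated value under the same treatment. The antagonist rounds resting cells and raises their centrosomal actin, and a shared baseline would mix those shifts into the response.

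4. Score inhibition when the response shrinks in magnitude and vehicle wells at that dose still respond clearly. Let the threshold admit partial effects. Actin may still decline with the antagonist while remaining above the untreated resting value.

5. Include Ht31 and its control peptide Ht31-P at 20 µM for one hour. Ht31 disrupts PKA anchoring without competing with cAMP and prevents deformation at full CXCL12, whereas the control does not.

6. In separate live wells, image TEpacVV for cAMP and ExRaiAKAR2 for PKA every ten seconds. Both cAMP and PKA activity begin rising within about half a minute, despite CXCR4's Gi coupling. Calcium contributes, and BAPTA-AM (20 µM, 30 minutes) reduces the cAMP rise.

Reserve an off-target verdict for responses that persist with PKA demonstrably suppressed, and have the software take the antagonist's score from the low-dose wells.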